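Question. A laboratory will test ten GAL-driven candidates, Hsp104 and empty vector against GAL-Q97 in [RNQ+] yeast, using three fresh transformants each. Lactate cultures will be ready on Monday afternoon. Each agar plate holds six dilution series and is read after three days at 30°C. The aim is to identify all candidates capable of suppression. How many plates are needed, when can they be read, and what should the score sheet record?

Model answer. The arithmetic depends on noticing that a shared trigger starts both toxicity and rescue. If rescue is the slower process, an abrupt challenge leaves few survivors however useful the rescuer might eventually be. Here galactose brings about Q97 aggregation within roughly six hours, possibly well before a candidate takes effect. Spotting only on Monday and scoring growth as present or absent would favour false negatives, and replication would simply repeat them.

Even Hsp104 can produce no more than scattered colonies when plated from lactate. Following overnight growth in galactose it produces uniform spots, while vector remains inhibited, probably through gradual Rnq1 seed loss and expansion of protected cells. The schedule must allow for that night.

On Monday, split the 36 cultures between selective 2% galactose and lactate. On Tuesday, equalize densities and spot all 72 in tenfold dilutions. This takes twelve selective galactose plates and twelve glucose plates, or 24 in all, to be read on Friday.

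For preinduced cultures, the sheet should record whether growth is uniform and exceeds vector across transformants, which is the main criterion for a hit. For direct cultures, it should record the number of isolated colonies beside the vector count, since a recurring excess supports suppression.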